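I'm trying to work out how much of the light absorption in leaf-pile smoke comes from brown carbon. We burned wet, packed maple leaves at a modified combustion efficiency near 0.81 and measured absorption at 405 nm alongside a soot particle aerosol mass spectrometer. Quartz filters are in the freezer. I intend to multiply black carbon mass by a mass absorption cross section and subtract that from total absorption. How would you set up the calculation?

The natural first move is to add every carbon cluster to get black carbon (BC). For smoldering leaves, that could make BC about ten times too large and credit soot with absorption that belongs to brown carbon. The instrument's laser probably chars organics, producing C₅⁺ above all, along with heavier clusters. Stopping at C₅⁺ or subtracting laser-off spectra therefore won't fix it.

Use BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE) instead. Enter nitrate-equivalent signals, with C₁⁺ scaled from C₃⁺ by your calibrant's ratio. CE is collection efficiency, and RIE is the relative ionization efficiency recalculated for these four ions.

Next, divide by concurrent laser-on organic aerosol. Compare that ratio with EC/(1.8 × OC), using thermal-optical elemental carbon and vapor-corrected organic carbon from your filters. The cutoff has had little testing and is supported only for this ratio, so also compare BC mass directly with EC.

If those agree, calculate brown carbon absorption as total absorption minus BC times your 405 nm cross section, allowing for enhancement by coatings.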